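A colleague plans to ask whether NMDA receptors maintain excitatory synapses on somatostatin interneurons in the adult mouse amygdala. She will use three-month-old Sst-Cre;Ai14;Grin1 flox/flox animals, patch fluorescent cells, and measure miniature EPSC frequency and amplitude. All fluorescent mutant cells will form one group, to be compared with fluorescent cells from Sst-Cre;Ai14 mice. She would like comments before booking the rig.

Calibrate this cross before pooling. In juvenile Htr3A-Cre Grin1 mutants, about half of labeled CA1 neurogliaform cells keep NMDA/AMPA ratios above 1; whether her cells escape is unknown. In about 15 labeled mutant cells from several mice, plus matched controls, block inhibition and record evoked AMPA peaks at −70 mV, then NMDA peaks at +50 mV in 5 μM DNQX with the same stimulus. If nearly all lack NMDA current, pool. If many reach the control range, classify every cell by the controls' lower limit and analyze escapers separately, alongside reporter-negative and wild-type controls.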